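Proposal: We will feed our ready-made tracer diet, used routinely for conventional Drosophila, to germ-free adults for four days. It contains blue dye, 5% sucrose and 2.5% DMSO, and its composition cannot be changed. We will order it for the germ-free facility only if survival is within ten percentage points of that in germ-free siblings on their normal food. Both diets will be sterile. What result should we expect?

Review: A mixture accepted for ordinary animals is being offered to ones without microbes, and such animals can be less hardy. Indeed, 2.5% DMSO alone can kill germ-free flies that would tolerate it if conventionally reared. This misleads when the deaths are blamed on a dissolved compound, or used to draw its dose curve.

You, however, are accepting or rejecting a fixed product as a whole. A death from solvent counts against it just as fairly as a death from dye. Expect that the diet may well fail, although mortality on this recipe can't be predicted. Run the two groups as proposed, and let your survival margin decide the order.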